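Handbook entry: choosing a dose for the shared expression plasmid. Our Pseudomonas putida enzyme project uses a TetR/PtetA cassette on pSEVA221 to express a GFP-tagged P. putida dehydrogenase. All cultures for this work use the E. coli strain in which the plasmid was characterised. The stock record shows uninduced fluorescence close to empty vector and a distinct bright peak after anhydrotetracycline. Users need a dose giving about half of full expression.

Use an ordinary titration. Tet control can vanish when an E. coli cassette is moved into P. putida, although evidence for this is limited and other Tet designs work there. Here only the enzyme's gene comes from Pseudomonas. The host is E. coli, where this plasmid is known to switch.

1. Split one exponential culture into a dose series from zero to 0.5 µM anhydrotetracycline, so that all samples start in the same state.
2. Match the solvent in every tube and shield the tubes from light, because solvent can affect growth and the inducer is light sensitive.
3. Grow empty-vector cells alongside them to measure autofluorescence.
4. Run cytometry at your intended harvest time, since fluorescence depends on time as well as dose.
5. From medians, calculate (sample − empty)/(fully induced − empty), which expresses each signal as a fraction of the maximum.
6. Choose the dose nearest 0.5 and confirm it in a fresh culture to check reproducibility.

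If expression ever moves into P. putida itself, compare zero and full inducer against empty vector there before titrating.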